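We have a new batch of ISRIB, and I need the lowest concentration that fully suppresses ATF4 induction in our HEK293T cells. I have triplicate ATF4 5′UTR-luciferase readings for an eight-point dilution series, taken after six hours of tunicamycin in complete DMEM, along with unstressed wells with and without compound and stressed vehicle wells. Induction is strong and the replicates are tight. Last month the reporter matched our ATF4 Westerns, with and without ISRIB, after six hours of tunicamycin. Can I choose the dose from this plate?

Yes, you can choose it from the luciferase data. This reporter can overstate inhibition when it is checked under ER stress and then used under cysteine/methionine starvation, where it is weakly induced and can return to baseline while ATF4 protein stays partly elevated. Your cells received tunicamycin in complete medium, and you have already compared the reporter with the protein under that stress, in those cells, at that time. The ordinary analysis applies.

1. Subtract the instrument background and average the control replicates. Call the unstressed vehicle mean U and the tunicamycin vehicle mean S. Your strong induction and tight replicates mean that S − U gives you a useful range.

2. Look at the unstressed wells that received ISRIB. A large loss of signal there would suggest a dispensing problem, cell loss or an effect on luciferase, as in any compound assay.

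3. For each stressed well containing ISRIB, take its signal as I and calculate fractional inhibition as (S − I)/(S − U). Zero means no effect, and one means that the signal has returned to the unstressed level.

4. Plot those values against log concentration and fit a four-parameter logistic curve. Confirm that the series covers both the rising portion and the upper plateau, and extend it if either is missing.

5. Choose the lowest tested concentration that lies on the plateau with inhibition at about one, allowing for replicate scatter. For routine work, the next concentration up gives some margin for variation between days.

6. Repeat the series on independently plated cells, since triplicate wells on one plate capture only technical variation. Record the batch, cell line, tunicamycin concentration and treatment time with the chosen dose.

Your existing Westerns support this use of the reporter, so you do not need another round of blots to make the decision.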